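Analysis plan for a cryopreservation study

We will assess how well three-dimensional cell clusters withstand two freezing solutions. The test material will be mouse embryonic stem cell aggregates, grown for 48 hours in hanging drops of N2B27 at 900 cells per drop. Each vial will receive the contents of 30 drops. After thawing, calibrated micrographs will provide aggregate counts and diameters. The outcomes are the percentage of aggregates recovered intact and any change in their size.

The usual approach takes the number of drops as the number of aggregates frozen, but here that denominator could be severalfold too low. Although serum/LIF drops and round-bottomed wells of N2B27 each give one aggregate, N2B27 drops at our density generally give several of varying size. Assuming 30 per vial would inflate recovery, and naturally small aggregates could be mistaken for freezing fragments. We will therefore measure the starting population.

1. Shortly before each collection, we will photograph about ten drops in place and record the mean number of aggregates, k, and their diameters. Existing evidence is scant and descriptive, and the responsible medium component is unknown, so any change of cells, medium or additive will require a fresh pilot.
2. We will forecast input per vial as 30 × k × the fraction recovered from the lid.
3. We will describe average starting content as at most 900/k cells per aggregate. The equal-sphere relation, in which diameter is proportional to k^(-1/3), will serve only as a rough guide to scale.
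4. The pilot images will determine magnification, fields per sample and the debris threshold. Small aggregates will be included, and identical settings will apply before and after freezing.
5. We will count each pool before freezing and compare it with the forecast. A substantial gap will prompt checks for transfer loss, fusion and an overly strict threshold, even when the count is close to 30.
6. Recovery will be the intact count after thawing divided by the measured count before freezing. We will report it alongside counts per drop and complete size distributions at both stages.

If the starting sizes vary too widely for a useful comparison, we will seed counted cells into non-adherent, round-bottomed 96-well plates, confirm single aggregates at 48 hours, and hold them separately until use.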